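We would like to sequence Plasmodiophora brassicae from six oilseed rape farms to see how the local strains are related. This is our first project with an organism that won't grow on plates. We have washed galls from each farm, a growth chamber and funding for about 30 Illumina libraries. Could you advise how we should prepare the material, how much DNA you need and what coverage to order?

I'd sequence purified resting spores from five separate galls per farm, one library each. That shows whether farms differ more than galls within a farm, which pooling would hide.

- Peel and surface-sterilise firm galls, blend in sterile water and filter through cheesecloth. Pellet at about 2,500 g, wash repeatedly and clean on a sucrose or Ficoll gradient.
- Treat intact spores with DNase I to reduce host DNA, inactivate it, then bead-beat and extract with CTAB or a plant kit.
- Aim for 0.5 to 1 µg of DNA, measured by Qubit, for PCR-free libraries. Most facilities can manage with 10 to 100 ng using a few PCR cycles, but confirm with yours.
- Order 150 bp paired-end reads for about 50× pathogen coverage. The genome is roughly 25 Mb, so 3 to 4 Gb per library allows for half the reads being host or bacteria.

Run a few libraries shallowly first to measure the pathogen fraction, mapping to the e3 reference and oilseed rape together. Keep part of every gall at −20°C.

Use the chamber to bulk up small or rotten samples on susceptible Chinese cabbage for six weeks, bearing in mind that passage can shift the strain mix. Even single galls often contain several genotypes, so examine allele frequencies before calling haploid variants.

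If mixtures obscure the relationships, or you need to link genotypes to virulence, spend some libraries on single-cell isolates. Grow fresh galls on susceptible oilseed rape, release intact spore-filled cells with cellulase and pectolyase, and inoculate each pot with the spores from one washed cell. Allow about ten weeks. These establish far more reliably than single spores and are usually nearly pure, but confirm that no more than about 1% of SNPs are mixed.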